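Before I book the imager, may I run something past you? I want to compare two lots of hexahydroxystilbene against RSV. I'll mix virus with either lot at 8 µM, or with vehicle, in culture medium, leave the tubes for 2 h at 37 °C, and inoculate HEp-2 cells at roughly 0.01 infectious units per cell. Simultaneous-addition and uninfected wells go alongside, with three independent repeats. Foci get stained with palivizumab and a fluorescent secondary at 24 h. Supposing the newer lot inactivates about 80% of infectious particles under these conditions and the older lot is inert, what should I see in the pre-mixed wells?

You should see about a fifth as many foci with the newer lot as with pre-mixed vehicle, while the older lot should match the vehicle. If the vehicle gave 200 foci per well, say, you'd expect roughly 40 and 200.

At 0.01 infectious units per cell, nearly every focus starts from one infectious particle, and 24 h allows little spread beyond neighbouring cells, so the counts should track surviving virus closely. Now, RSV is fairly fragile, and I do wonder how much you'll lose just from 2 h at 37 °C. But the vehicle tube spends the same time at the same temperature, so that loss cancels in the ratio. Even if half the virus decayed, you'd have 100 foci against 20, which is still an 80% reduction and easy to count. It would only hurt if hardly any foci remained, and two hours in medium shouldn't do that.

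So express each lot relative to the pre-mixed vehicle wells, which may sit somewhat below their simultaneous-addition counterparts, and go ahead and book the imager.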